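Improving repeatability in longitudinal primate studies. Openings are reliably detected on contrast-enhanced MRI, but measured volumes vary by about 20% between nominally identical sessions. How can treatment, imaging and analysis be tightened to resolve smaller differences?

I'd start with microbubble delivery, cavitation feedback and contrast timing. A 20% volume change is only about 6% in each dimension, often less than a voxel, so small inconsistencies can explain your scatter.

1. Find the noisiest stage first. Reanalyse existing scans blind to measure analysis error, then plot volume against cavitation dose, incidence angle and contrast delay to see which it follows.

2. Standardise the bubbles. Fix the vial temperature, time since activation, catheter and flush, and dose by measured gas volume per kilogram if possible. A gently mixed infusion is steadier for multiple targets, while a timed bolus suits one short sonication.

3. Reproduce the path through the skull. Use a stereotaxic frame or neuronavigation with a saved trajectory, aiming for about 1 mm and 2 degrees. Degas the water and check transducer output regularly.

4. Control on acoustic emissions. Record a baseline without bubbles, then regulate pressure to a set harmonic level, with a pressure cap and broadband cutoff. Without feedback, record cavitation dose as a covariate.

5. Hold physiology steady. Match the anaesthetic, temperature and carrier gas, since pure oxygen shortens bubble life, and keep end-tidal carbon dioxide around 35 to 40 mmHg. Space sessions about two weeks apart.

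6. Fix the imaging clock. For example, give 0.1 mmol/kg gadolinium 20 minutes after sonication and scan 15 minutes later, with the same coil and isotropic voxels of 1 mm or less. Pre- and post-contrast T1 maps with B1 correction compare better across days than weighted images. If you must outline from one post-contrast scan, try T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), which darkens flowing blood that could inflate the volume. Its benefit may not hold on every setup, so check repeatability against your current sequence before switching.

7. Automate the analysis. Register to each animal's own template, mask vessels and use a fixed threshold for the change in R1, because noise-based thresholds shift with image quality. Also report integrated R1 change, which depends less on the boundary.

Run three or four baseline sessions to measure what remains, then compare conditions within animals in randomised order. If your 20% is a standard deviation, detecting a 15% difference at 80% power takes roughly 30 session pairs, falling to about nine if you halve the scatter.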